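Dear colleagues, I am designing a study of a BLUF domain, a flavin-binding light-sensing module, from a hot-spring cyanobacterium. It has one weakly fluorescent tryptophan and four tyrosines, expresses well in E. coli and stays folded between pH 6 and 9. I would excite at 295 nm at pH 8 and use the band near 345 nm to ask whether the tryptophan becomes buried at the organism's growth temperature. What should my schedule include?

Put a tryptophan-free mutant at the top of it. The corresponding domain of AppA gives substantial emission at your wavelengths with no tryptophan present. That finding isn't established for other BLUF domains, but if yours shares it, a changing mixture of emitters could pass for burial, even after buffer subtraction.

1. At each temperature, scan buffer, your protein and the mutant with matched concentration, pH and settings. If the mutant's excess over buffer is negligible beside your protein's, follow your original design.
2. If it emits, purify it further. Should that remove the signal, prepare both proteins that way and repeat the scans.
3. Otherwise, measure its emission and 295 nm absorbance from pH 6 to 9. If both climb reversibly, which favours ionized tyrosine, try a lower pH where the protein functions and scan again.
4. If background is left, replace the tryptophan with 7-azatryptophan, excite at 310 nm and detect at 380 nm. Confirm that the labelled domain responds to light and the unlabelled one gives no band, then run your temperature series on the label.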